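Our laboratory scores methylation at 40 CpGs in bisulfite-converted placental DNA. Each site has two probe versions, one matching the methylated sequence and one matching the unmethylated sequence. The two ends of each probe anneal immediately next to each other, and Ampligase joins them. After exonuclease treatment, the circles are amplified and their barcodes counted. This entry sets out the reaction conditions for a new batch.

1. Ligate under the usual conditions, without polymerase or dNTPs, because adjacent ends leave nothing to fill. Extra dNTP can reduce inserts when Stoffel fragment and Ampligase close long gaps on converted DNA, although labs disagree and such assays need their own titration. These probes have no gap.
2. Digest linear material, so that only closed probes are counted.
3. Amplify with the standard 200 µM of each dNTP, because PCR needs abundant substrate.
4. Check methylated, unmethylated and no-ligase controls to confirm discrimination and low background.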